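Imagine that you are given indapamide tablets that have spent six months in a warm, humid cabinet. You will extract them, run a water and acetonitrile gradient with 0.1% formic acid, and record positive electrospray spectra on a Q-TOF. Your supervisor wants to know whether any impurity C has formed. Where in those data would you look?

Most of you would calculate the protonated molecule, 149.1073. Yet that ion may be faint, with most of this impurity's signal sitting at 147.0917, and you could wrongly call the tablets clean. So pull out both traces. Run a freshly dissolved standard, see which ion follows its main UV peak, and let that guide what you measure. Remember, too, that the aminoindole degradant gives exactly the same 147.0917 when protonated, and no resolving power will separate identical formulas. Call your peak impurity C only when its retention time matches the standard's.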